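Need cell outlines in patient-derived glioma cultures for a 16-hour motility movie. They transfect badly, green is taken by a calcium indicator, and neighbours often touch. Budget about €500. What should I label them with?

I'd use CellTracker Deep Red on about 20% of the cells and mix them with unlabelled ones. It fills the cytoplasm, lasts well beyond 16 hours, and dark neighbours make each labelled outline clear. One pack should fit your budget.

1. Stain with 0.25 to 1 µM in serum-free medium for 20 to 30 minutes at 37°C, then wash well.
2. Mix, plate and let the cells settle overnight. Load the calcium indicator as usual.
3. Image in the Cy5 channel every 5 to 10 minutes at low power, adding phase contrast.
4. Check in a pilot that speed and calcium activity match those of cells without the tracker, and that thin processes are visible.

If you need every cell, try a far-red membrane stain such as CellMask Deep Red with Cellpose segmentation. It shows shared borders but internalises within hours, so test it over the full movie. Alternatively, SiR-XActin outlines the actin cortex and can last overnight. Add 0.5 to 1 µM two hours ahead, without verapamil, and leave it in. Check the price and run the same pilot, since glioma cultures may respond differently. For repeated experiments, lentiviral membrane-targeted mCherry gives lasting outlines and often works where transfection fails, provided you have the containment approval and time.

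I'd avoid the tighter-binding SiR-actin here, because it can alter shape and motility, and the verapamil often added with it blocks calcium channels.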